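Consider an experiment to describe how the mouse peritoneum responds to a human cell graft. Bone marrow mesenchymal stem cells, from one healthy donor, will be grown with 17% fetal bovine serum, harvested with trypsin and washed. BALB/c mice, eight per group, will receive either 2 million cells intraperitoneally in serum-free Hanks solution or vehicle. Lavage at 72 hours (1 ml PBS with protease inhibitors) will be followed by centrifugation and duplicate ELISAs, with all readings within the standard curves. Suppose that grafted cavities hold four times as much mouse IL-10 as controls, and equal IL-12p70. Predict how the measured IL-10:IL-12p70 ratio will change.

I start with the arithmetic: multiplying the numerator by four while leaving the denominator unchanged multiplies the ratio by four. If that prediction proved wrong despite good duplicates and standard curves, I would look for something between the cavity and the plate that affected the two cytokines differently.

Lavage recovery is my first candidate, since an inflamed cavity might hold extra fluid and dilute the sample. But both cytokines come from the same fluid, so dilution cancels in each mouse's ratio. Only a selective loss that differed between groups would matter, and it would have to remove three quarters of the IL-10 signal to erase the change. I see no reason to expect that in a protease-protected lavage.

Next I consider whether the assays read something other than the mouse cytokines. Human IL-10 from the graft is unlikely to contribute much, because these cells make little of it and mouse ELISAs generally discriminate well between species. Background could matter if IL-12p70 sat at the detection limit, but all readings are within the curves, and a constant denominator would preserve the fold change anyway.

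Finally, washed cells can carry bovine serum proteins, which the Hanks vehicle doesn't control for. Those proteins, like the foreign and dying cells themselves, could help provoke IL-10. That would matter if I claimed a mechanism specific to stem cells, but the aim is to describe the response to this graft, and the mouse IL-10 would be real whatever triggered it.

I therefore expect the measured IL-10:IL-12p70 ratio to be about four times higher in grafted mice than in vehicle controls at 72 hours, driven entirely by the rise in IL-10.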